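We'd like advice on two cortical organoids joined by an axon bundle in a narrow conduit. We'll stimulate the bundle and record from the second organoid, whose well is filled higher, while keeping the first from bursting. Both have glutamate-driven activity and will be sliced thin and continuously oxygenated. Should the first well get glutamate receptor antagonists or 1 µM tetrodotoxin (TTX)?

An oxygen-starved core is the familiar worry with organoids, but thin, oxygenated slices largely answer it.

More relevant is that the tissue you want quiet shares fluid with the tissue you want to excite. A suppressant that acts on both has to be confined almost perfectly, whereas one that acts on a process peculiar to the first allows some spillage.

Bursting needs synapses, while your bundle needs only to conduct, and TTX stops both. In hippocampal microchannel cultures it removes most evoked downstream responses even against a counterflow, probably by reaching the stimulated axons. Your conduit may differ, but you risk mistaking a sound tract for a feeble one.

Take the antagonists, which leave conduction alone. Start with 50 µM each of CPP and CNQX, with the second well about 2 mm higher. Allow at least 20 minutes, then compare evoked spikes in both organoids with baseline and with a sham exchange. Proceed if the first has lost its network response and the second still answers.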